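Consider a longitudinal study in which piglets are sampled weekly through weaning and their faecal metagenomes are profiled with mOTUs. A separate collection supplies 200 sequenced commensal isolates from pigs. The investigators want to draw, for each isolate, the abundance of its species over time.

Most people would first assign each genome to its nearest reference's cluster by whole-genome identity. Call that label A(g), for genome g.

Now follow how the table arises. Sequencing turns g into reads, R(g). The profiler matches those from marker genes to its clusters and reports a label, P(R(g)). Looking up A(g) therefore works only if A(g) = P(R(g)).

Nothing forces this equality, even with a shared database, because the two rules use different evidence. Close relatives also share markers, so a disagreement can repeat throughout a cluster, giving every member false zeros or another organism's curve.

We can, however, compute the right-hand side. Simulate tenfold reads from each of the 200 genomes separately, at the study's read length, and run the identical mOTUs version, database and settings. Keep matching labels, substitute P where a cluster consistently differs, and resolve mixed clusters genome by genome. Where A is missing, use P. Where P is missing, abundance is unknown.

This argument predicts no mismatch rate, so record both labels and count the disagreements.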